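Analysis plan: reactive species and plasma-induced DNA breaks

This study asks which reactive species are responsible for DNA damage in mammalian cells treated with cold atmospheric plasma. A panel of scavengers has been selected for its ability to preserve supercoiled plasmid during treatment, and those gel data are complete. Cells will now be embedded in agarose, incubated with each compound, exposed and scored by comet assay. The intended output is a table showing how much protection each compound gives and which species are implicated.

Eligibility for analysis will depend on each compound's effect on unexposed cells. Comparing exposed groups alone could mistake reagent injury for failure to protect. Carboxy-PTIO, for instance, can shield plasmid yet produce about 60% comet damage in lymphocytes, with plasma adding nothing. Evidence is mixed across cell types and assays, so eligibility must be established locally.

1. Each scavenger and solvent will be tested without plasma, beside buffer and a positive control, at the planned concentration, embedding, incubation time and temperature.
2. Damage exceeding buffer beyond replicate variation will prompt a lower concentration or shorter incubation, with plasmid protection reconfirmed. Compounds lacking a harmless, effective condition will be replaced.
3. At least three independent experiments will cover zero and several exposure times, below the assay ceiling. Raw scores will be plotted first.
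4. Where baselines are low and similar, protection will equal 1 − (S − S₀)/(V − V₀). S and V denote exposed scavenger and vehicle scores, and S₀ and V₀ their unexposed counterparts.

Attributions will require an unrelated scavenger or direct measurement. Missing or elevated scavenger baselines will be tabulated as "undetermined", citing possible or observed reagent damage.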